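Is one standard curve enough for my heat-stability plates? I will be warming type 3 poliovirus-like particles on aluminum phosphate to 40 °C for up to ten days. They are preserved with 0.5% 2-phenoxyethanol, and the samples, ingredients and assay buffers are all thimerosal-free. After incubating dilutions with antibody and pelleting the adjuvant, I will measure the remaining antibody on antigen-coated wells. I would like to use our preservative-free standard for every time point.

Reading samples against one standard works when their curves share its plateaus and slope, so that losing antigen only slides the curve along the concentration axis.

For these particles, that condition fails with 0.005% thimerosal, which lowers the maximum optical density (OD) and changes the slope even in unheated material. That is when you would compare placebo and unstressed samples with and without preservative, and try a reference of matching formulation if you found interference.

Nothing in your experiment contains thimerosal, so none can reach the particles, antibody or plate. Neither aluminum phosphate nor 2-phenoxyethanol at 0.5–1% causes comparable distortion in this assay, and your concentration is within that range.

Fit the standard on each plate to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Keep its plateaus and slope when fitting the samples, and calculate relative potency as 100 × standard EC50/sample EC50. With your normal plate controls in place, go ahead and use the one standard for all time points.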